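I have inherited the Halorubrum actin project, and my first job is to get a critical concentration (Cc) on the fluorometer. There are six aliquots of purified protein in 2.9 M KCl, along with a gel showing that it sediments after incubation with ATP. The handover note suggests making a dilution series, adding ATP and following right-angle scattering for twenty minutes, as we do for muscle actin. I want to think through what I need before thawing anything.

A haloarchaeal actin can pellet with ATP and still scatter no detectable light above background, even after hours. I could spend all six aliquots on flat traces. What I most need is a crowding agent, which probably gathers short or unstable filaments into bright bundles. That explanation is untested and the recipe rests on one protein, so I will pilot it.

First I will check for tryptophan and use BCA instead of A280 if there is none. For a reference, I will incubate a PEG-free series with 2.5 mM MgATP for three hours at 37 °C and spin at about 436,000 × g for 30 minutes. Cc is the x-intercept of pelleted against total protein. The supernatant may never plateau if some protein is inactive.

Next I will exchange into nucleotide-free buffer: 2.9 M KCl, 5 mM MgCl₂, 10 mM HEPES at pH 7, 0.2 mM EGTA and 0.5 mM TCEP.

The deciding test is my highest concentration with and without 17.6% PEG 8000, started with 3 mM MgATP, beside matched ADP and protein-free tubes. I will adjust PEG until ATP gives a clear signal and ADP stays near background. PEG can bring KCl out of solution, so I must look for crystals and track the final salt. If the plain sample scatters well, I will skip PEG.

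Then I will incubate a series spanning the pelleting Cc, with several points below it, for three hours at 37 °C. I will read at 90° and 315 nm, rereading some later to confirm a plateau. After subtracting PEG-containing blanks, I will fit I = b + m·max(0, C − Cc), where C is total protein, b is baseline and m is slope.

The two estimates may well be close, but crowding can shift Cc, so I will report both as apparent. I will draw no conclusions about cellular dynamics from PEG bundles, and skip negative staining because the salt crystallizes.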